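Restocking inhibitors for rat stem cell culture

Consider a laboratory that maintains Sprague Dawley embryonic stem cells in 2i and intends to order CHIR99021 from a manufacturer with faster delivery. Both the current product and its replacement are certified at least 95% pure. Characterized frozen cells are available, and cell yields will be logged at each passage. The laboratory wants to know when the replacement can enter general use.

Certificates and yields cannot settle this. A change of CHIR99021 source can render half or more of the cells aneuploid within a few passages while growth appears normal. Divide one unexposed, karyotyped vial between the products, passage every 48 hours at least three times, and karyotype about 55 metaphases from each. Place a 95% confidence interval on the difference in euploidy. Working cultures should remain in the proven product until the replacement meets the required euploidy and that interval excludes an unacceptable loss.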